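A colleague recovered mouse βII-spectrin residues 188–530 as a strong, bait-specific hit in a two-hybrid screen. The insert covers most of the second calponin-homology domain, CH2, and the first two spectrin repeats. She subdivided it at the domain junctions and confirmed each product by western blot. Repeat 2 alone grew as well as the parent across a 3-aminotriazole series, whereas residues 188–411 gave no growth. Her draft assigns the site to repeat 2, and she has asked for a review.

A hasty verdict that her negative fragment must be masked would be wrong, and would send her back to clone something she already has. That worry belongs to β-spectrin preys that keep CH2 whole. Its first helix can suppress binding after CH1 has been removed, so a panel cut only between domains may miss a real site. The remedy in that case is an additional prey starting at about residue 185.

Her clone starts at 188. Both CH1 and the helix were missing from the outset, and none of the subclones can have inherited them. The negative fragment is expressed, and repeat 2 reproduces the activity of the parent, leaving no lost signal to explain.

Dividing the insert at its junctions was therefore appropriate, and the ordinary reading stands. She should report that repeat 2 is sufficient for the interaction in yeast. She can then proceed to point mutations in that repeat and an independent binding assay, with no further cuts in CH2.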